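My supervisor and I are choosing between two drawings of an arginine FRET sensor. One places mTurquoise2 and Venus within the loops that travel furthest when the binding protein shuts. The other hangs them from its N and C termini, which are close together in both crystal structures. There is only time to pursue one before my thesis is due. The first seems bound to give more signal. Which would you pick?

I would pick the second and expand it into a panel. Large loop movements help only if the protein still folds and shuts around two bulky insertions. Meanwhile, neighbouring termini can produce good sensors, probably because binding reorients the fluorophores. Pair native and circularly permuted donors with all the corresponding acceptor variants, then keep constructs whose two emission peaks repeatedly move opposite ways with arginine. Few direct comparisons exist, so success is not assured. Choose exposed loops away from the pocket if the termini are functionally essential or the panel yields nothing.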